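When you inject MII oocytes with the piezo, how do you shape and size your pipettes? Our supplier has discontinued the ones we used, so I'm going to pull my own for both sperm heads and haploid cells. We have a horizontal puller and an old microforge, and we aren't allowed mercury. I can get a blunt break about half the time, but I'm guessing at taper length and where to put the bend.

I'd start with thin-walled borosilicate without a filament, 1.0 mm outside and about 0.75 mm inside. Pull a gradual taper of roughly 10 to 15 mm, with the last few hundred microns nearly parallel. Aim for an inner diameter of 6 to 7 µm for mouse sperm heads, 6 to 8 µm for small G1 haploid cells, and 8 to 10 µm for metaphase-arrested ones. The bore should rupture the donor membrane without damaging its contents.

For a square break, rest the pipette on a small glass bead on the forge filament at the diameter you want. Heat until it just sticks, then switch off so the contracting filament snaps it. Slanted or thickened ends usually mean too much heat. Leave the tip flat, with no spike or polishing.

Put a bend of about 20 degrees roughly 1 to 2 mm behind the tip, heating from alongside without touching, and match your holder angle so the end lies level. Steep bends waste piezo energy.

In place of mercury, backfill with a bubble-free column of Fluorinert, about 10 to 15 mm long. It usually needs slightly stronger pulses. Rinse the tip in 10% PVP, and test on spare oocytes. If the zona resists, check for bubbles and a loose holder before raising the power. Any leftover commercial pipette makes an excellent template under the forge.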